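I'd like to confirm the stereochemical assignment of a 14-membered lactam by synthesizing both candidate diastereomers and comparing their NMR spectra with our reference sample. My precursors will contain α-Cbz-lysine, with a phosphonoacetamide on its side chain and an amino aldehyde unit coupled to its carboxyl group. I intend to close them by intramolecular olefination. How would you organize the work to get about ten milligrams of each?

Try closing a little of each precursor first. If either performs badly, resist adding a cyclization aid to whichever amide is handiest. In solution, Cbz-protected 12-membered syringolin B-type rings reach roughly 80–90% with 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen. Yet there is a precursor in that series that will not close at all with Dmb on the amide by the aldehyde. Your ring is two atoms larger, so what either placement does is an open question.

To find out whether ε-Dmb helps, react α-Cbz-lysine with NaBH₃CN, 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents) and acetic acid (1.1 equivalents) in methanol overnight at 40 °C. Then phosphonoacetylate and complete your chain.

Run small closures with and without Dmb under matching conditions. Quantify cyclic monomer in each crude mixture by NMR against an internal standard, checking by LC-MS that you aren't counting dimer.

If Dmb clearly wins, scale that version and deprotect with 9:1 TFA/thioanisole (50 °C, 4 hours), which also cleaves Cbz. Otherwise, make that diastereomer from your original precursor.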